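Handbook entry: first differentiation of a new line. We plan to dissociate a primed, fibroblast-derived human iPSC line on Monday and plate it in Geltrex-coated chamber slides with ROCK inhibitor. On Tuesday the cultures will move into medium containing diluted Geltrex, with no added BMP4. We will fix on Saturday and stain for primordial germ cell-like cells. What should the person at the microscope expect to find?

Expect mostly epiblast-like cysts or amniotic tissue, without germ cell-like cells. That is the usual day 5 outcome of a next-day overlay, though it may not hold in every line. An overlay given 2 hours after seeding yields germ cell-like cells alongside amnion-like cells by day 3. Set up the slides as follows.

1. Divide one suspension between early and late chambers, with separate slides for two fixation days. Sharing the suspension gives both schedules the same starting cells.
2. Seed 30,000 cells/cm² on a 1% Geltrex coat in mTeSR with 10 µM Y-27632. Keep to these amounts, because the early recipe is known to work as a whole.
3. Two hours after seeding on Monday, change the early chambers to medium with 4% (v/v) Geltrex, retaining the Y-27632. This is the main correction to the plan, as waiting until Tuesday may cost you the population you want.
4. At 24 hours, give every chamber 4% Geltrex medium without Y-27632, and renew it daily. This starts the late overlay and makes all subsequent feeding identical. No BMP4 is needed, because amnion-like cells induce the germ cell-like cells in neighbouring stem cells.
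5. Fix both groups on Thursday and Saturday, which are days 3 and 5. Overlay timing probably explains the contrasting outcomes above, but they also differ in scoring day and in the overlay's overlap with ROCK inhibitor. Matched fixation removes the first of those differences.
6. Count cells positive for TFAP2C, NANOG and SOX17 together, and divide by all cells, since cyst shape cannot establish identity. Expect a few percent in Thursday's early chambers.

If neither group has these cells, check the line, matrix and staining. If late chambers catch up, waiting only delays induction. If early chambers clearly lead on both days, make the complete Monday overlay schedule standard for this line.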